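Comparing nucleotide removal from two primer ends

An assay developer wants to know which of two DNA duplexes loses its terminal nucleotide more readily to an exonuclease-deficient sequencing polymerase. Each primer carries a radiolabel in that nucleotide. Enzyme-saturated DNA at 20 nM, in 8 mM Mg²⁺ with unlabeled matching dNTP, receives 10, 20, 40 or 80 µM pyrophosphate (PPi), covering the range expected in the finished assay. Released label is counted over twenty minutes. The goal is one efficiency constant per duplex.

The derivation begins by asking whether dissolved PPi stays constant. That assumption breaks down when a titration goes beyond roughly 5 mM in magnesium buffer. Such mixtures precipitate after about 30 seconds, so they must be started with Mg²⁺ and measured quickly. Here the highest concentration is 80 µM, far below that level, and magnesium is in hundredfold excess. The usual start with PPi and the full twenty-minute record are therefore appropriate.

Let S be the concentration of complexes that still carry label. If binding equilibrates quickly, the fraction occupied by PPi is [PPi]/(Kd,app + [PPi]), and label leaves with rate constant

k = kmax[PPi]/(Kd,app + [PPi]).

PPi greatly exceeds DNA, so k is effectively constant during a run. The unlabeled dNTP dilutes released label and makes its return negligible. Hence dS/dt = −kS, and integration gives the released fraction

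F(t) = A(1 − exp(−kt)),

where A is the fraction able to react. When [PPi] is well below Kd,app, the denominator in the rate expression is nearly constant, leaving

k ≈ (kmax/Kd,app)[PPi].

The slope of this line is the desired efficiency, and finding it does not require saturation. The procedure follows directly.

1. Express released counts as a fraction of total counts, and subtract a blank without PPi.
2. Fit each time course for A and k, sampling longer if the endpoint is poorly defined.
3. Plot k against added PPi for each duplex.
4. If the plot is straight, fit a line through the origin. If it bends, fit the hyperbola and take kmax/Kd,app.
5. Divide one efficiency by the other, estimating uncertainty from independent repeats.

The duplex with the larger efficiency loses its terminal nucleotide more readily at low PPi. A straight line does not determine kmax and Kd,app separately, but this comparison needs only their ratio.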